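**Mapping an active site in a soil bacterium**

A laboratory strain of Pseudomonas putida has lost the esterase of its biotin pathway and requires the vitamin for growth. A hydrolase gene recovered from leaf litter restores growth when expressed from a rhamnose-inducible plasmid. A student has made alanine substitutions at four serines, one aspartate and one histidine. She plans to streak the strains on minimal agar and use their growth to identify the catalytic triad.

The important detail is that the selected product is a vitamin needed in minute amounts. Growth shows only that supply has passed a very low threshold. With strong induction, a severely damaged enzyme can pass it, sometimes even without its nucleophile. The mutants must therefore be judged at the lowest expression that supports the wild type.

1. Prepare M9 agar with 0.2% glycerol, 0.05% vitamin-free Casamino acids and the appropriate antibiotic. Include 0.1 U/mL avidin in all biotin-free plates to capture contaminating vitamin.
2. Test the wild-type construct and empty vector without rhamnose. If only the wild type grows well, this is the scoring condition. If neither grows, raise rhamnose in small steps and stop at the first level that supports good wild-type growth.
3. Streak every mutant and both controls on three media: the scoring medium, biotin-free medium with full induction, and biotin-supplemented medium without avidin. All strains should grow on the third.
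4. Compare the biotin-free plates. A mutant that matches the wild type on the scoring medium probably retains its triad. One that grows only with full induction is severely impaired and may well have lost a catalytic residue. One that fails on both is also a candidate.
5. If every mutant grows without rhamnose, use a lower-copy vector and confirm that the wild type still complements before ruling out any position.
6. Purify the candidates, since unstable proteins give similar streaks. Assay them beside the wild type over a range such as 3 to 100 nM. A single high concentration can conceal a defect here as well.

Failure only under induction does not indicate a missing catalytic residue. Some esterases, when abundant, inhibit growth by cleaving an earlier pathway intermediate.

Evidence for rescue of nucleophile mutants is narrow, and the source of their remaining activity is unknown. The paired plates reveal whether rescue occurs with this enzyme and host.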